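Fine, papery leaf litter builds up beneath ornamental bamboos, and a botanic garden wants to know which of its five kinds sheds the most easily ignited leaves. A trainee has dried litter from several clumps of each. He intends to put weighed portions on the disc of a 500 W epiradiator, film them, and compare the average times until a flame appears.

**1. Which step matters most?**
He should reduce the heating by supporting the litter on wire mesh about 1 cm above the disc, aiming for 370–400 °C at the unloaded mesh.

**2. Why might his original plan fail?**
Such thin leaves can ignite the moment they land. Every bamboo would then score almost zero, however many portions he burned.

**3. How will he know the change worked?**
Delays should last seconds, clearly exceeding placement time. The settings are unproven for bamboo, so he should pilot them, raising the mesh after instant flames and lowering it if litter merely smoulders.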